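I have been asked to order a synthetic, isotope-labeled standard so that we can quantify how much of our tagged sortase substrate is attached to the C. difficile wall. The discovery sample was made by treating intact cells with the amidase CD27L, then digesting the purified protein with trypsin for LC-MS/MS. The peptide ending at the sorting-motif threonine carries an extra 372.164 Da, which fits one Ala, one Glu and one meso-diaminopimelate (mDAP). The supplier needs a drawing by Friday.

Drawing L-Ala first, as "amidase" suggests, would probably buy us the wrong isomer. Stems released this way can lack L-Ala, and a tetrapeptide trimmed of it has exactly the untrimmed tripeptide's formula. My provisional drawing therefore has D-Glu first, mDAP second and D-Ala last, with stereochemistry inferred from wall chemistry.

Before ordering, I will check the fragments. Losing Glu (129.043 Da) while retaining Ala puts Glu first, and losing 89.048 Da puts Ala last. Losses of 71.037 and 200.080 Da would favor the untrimmed form. I need several agreeing ions that the protein's own residues cannot explain.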